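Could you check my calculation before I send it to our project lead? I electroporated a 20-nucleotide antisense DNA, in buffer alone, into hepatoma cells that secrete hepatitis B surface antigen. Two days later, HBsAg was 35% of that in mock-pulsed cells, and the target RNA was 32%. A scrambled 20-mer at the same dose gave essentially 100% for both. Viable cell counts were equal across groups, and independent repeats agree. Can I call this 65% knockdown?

Yes, you can. The time to distrust such a figure is when short DNA has been delivered as a complex with branched polyethylenimine (PEI). Those complexes can reduce secreted HBsAg regardless of sequence, even in healthy cells, which inflates the apparent knockdown. You pulsed the DNA in with buffer alone, so no such complex was present and the ordinary calculation holds.

1. Confirm that the blank-subtracted readings fall within the range of your standard curve.
2. Within each repeat, divide the antisense value by the mock value and subtract the result from one. Your summary figures give 1 − 0.35 = 0.65.
3. Report the mean and spread across the independent repeats, and show the scramble, RNA and cell counts beside it.

The scramble sits at the mock level, so either reference gives the same answer. The transcript also fell about as far as the antigen, as expected for an oligonucleotide that triggers RNA degradation. Send it as 65% knockdown of secreted HBsAg at two days.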